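A hasty reader would decide that one site on bacterial RNA polymerase hardly matters for surviving DNA damage, since its traditional mutant copes fairly well. Yet that mutant keeps most contacts with the base of the stress molecule that binds there, and possibly still binds some. Removing those contacts makes cells far more vulnerable.

Movement researchers face something similar when they tell volunteers to stop compensating deliberately for a rotated cursor, hoping to isolate unconscious learning. Some aiming probably persists and gets counted as unconscious. In both fields, something reduced seems to have been treated as something removed.

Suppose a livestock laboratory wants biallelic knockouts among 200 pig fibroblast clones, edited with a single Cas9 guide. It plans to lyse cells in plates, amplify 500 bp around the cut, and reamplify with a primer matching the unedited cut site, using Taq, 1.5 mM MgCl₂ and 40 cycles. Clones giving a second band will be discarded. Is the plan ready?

A primer site missing one base resembles the partly dismantled binding site, since most contacts survive. The band, like the volunteer's reach, doesn't reveal what produced it. PCR adds a hazard of its own, because one mistaken extension yields a template that subsequently copies perfectly. Wanted clones could therefore go in the bin. And since the laboratory cannot choose more destructive edits, it must make the reaction fussier.

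Small insertions and deletions can amplify with a wild-type primer at 1.5 mM MgCl₂. Results are mixed between laboratories, so this pig locus needs its own trial on wild type and sequenced mutants, including one-base changes. Try an annealing gradient, which can suffice at 16–30 cycles, and also titrate magnesium from 0.75 to 1.5 mM. At mouse loci, a narrow window around 0.8–1.0 mM can silence mutants through 45 cycles while detecting about 1% wild type. Adopt conditions where wild type reliably amplifies and mutants don't, then sequence the candidates.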